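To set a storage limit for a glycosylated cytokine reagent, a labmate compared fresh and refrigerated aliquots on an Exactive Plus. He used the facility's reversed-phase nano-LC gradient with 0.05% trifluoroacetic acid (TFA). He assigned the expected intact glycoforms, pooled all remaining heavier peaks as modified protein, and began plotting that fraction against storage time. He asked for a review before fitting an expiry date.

Glycoproteins sprayed from TFA can carry the acid into the analyser, gaining 113.993 Da per bound molecule. His modified fraction may therefore partly measure the mobile phase, which would make the expiry date unreliable.

He should inspect positions n × 113.993/z above each glycoform, taking n as 1, 2 and 3 and z as the charge. If they are occupied, the most useful move is to repeat the runs with All Ion Fragmentation at its 10 eV minimum. Activation in the collision cell can shrink these satellites to about a tenth, whereas the obvious remedy, in-source CID, may achieve nothing even at 100 V.

Using half the TFA or mixing in difluoroacetic acid will not solve this. Pairing collision-cell activation with 0.05% difluoroacetic acid as the only additive nearly abolishes adducts, at some cost in separation.

Since the evidence covers few conditions, he should verify satellite-to-parent ratios in triplicate, with and without activation, and check that sialic acid loss (291.095 Da) does not grow. He can then rebuild the storage curve.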